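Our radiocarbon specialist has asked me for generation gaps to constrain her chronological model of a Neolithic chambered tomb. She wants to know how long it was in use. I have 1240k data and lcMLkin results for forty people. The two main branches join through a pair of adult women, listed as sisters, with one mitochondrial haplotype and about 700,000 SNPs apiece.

If these women are really mother and daughter, a whole branch moves by a generation, and her model might absorb my mistake without complaint. Their coverage does not settle it, since lcMLkin can overstate the unshared fraction, k0, enough to make well-covered parents and children cluster as siblings. I cannot put a rate on that, so I will check every first-degree link first.

I will impute each person separately with GLIMPSE and tally ancIBD segments above 12 cM. A few covering almost all the autosomes indicate parenthood, while more pieces totalling about three quarters indicate sisters.

Then I will plot pseudo-haploid mismatch along each chromosome against the unrelated baseline, b. Starting at 1 Mb, I will enlarge windows until sqrt(p(1−p)/n), for rate p and n SNPs, is comfortably under 0.25b. Mother and daughter hold at 0.75b, whereas sisters also spend long stretches at b and 0.5b.

Agreement between these overrides k0, and other relatives may identify the mother. Wherever type or direction remains uncertain, I will ask her to model each alternative.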